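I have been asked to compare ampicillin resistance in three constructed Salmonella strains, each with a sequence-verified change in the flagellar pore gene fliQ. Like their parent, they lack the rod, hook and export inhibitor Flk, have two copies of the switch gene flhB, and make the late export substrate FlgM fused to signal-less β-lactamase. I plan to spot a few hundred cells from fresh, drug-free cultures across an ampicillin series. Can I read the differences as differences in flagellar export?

Growth on these plates comes from the fusion reaching the periplasm and destroying ampicillin. When around a billion cells of this Salmonella background are put under selection, rare secY mutants come through too, and their resistance needs no flagellar export. But my spots will hold only a few hundred cells of known genotype, so they are very unlikely to include such a mutant. Growth across a spot will reflect the allele that was built in. I'll run the series beside the parent and rank the strains as planned.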